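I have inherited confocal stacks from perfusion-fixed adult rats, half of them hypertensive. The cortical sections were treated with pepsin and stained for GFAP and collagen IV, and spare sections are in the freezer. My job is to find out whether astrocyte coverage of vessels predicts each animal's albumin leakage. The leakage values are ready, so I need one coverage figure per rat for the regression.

My predictor needs checking first. In this tissue, heavily GFAP-wrapped segments often lack collagen IV staining despite pepsin. A collagen mask could lower coverage unequally among rats and distort my slope. The evidence is thin, so I will check spare sections with an independent vessel label, confirming that it continues through dense GFAP and preserves that staining. In mice, tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP-positive area. I will then regress leakage on the percentage of independently labeled surface within a fixed distance of GFAP.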